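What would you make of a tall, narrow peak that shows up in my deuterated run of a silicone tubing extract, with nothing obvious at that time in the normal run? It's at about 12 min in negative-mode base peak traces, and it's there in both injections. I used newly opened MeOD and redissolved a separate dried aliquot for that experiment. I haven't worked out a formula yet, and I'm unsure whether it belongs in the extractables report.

My best bet is a contaminant from the new MeOD or from preparing the second aliquot, so I'd hold it out of the report for now. Two injections show that it's reproducible, but they share the same solvent and preparation. It could also be a real extractable that was hidden in the normal run, since a base peak trace shows only the strongest ion at each moment.

If 12 min is near the end of your gradient, it may also have moved. Surfactants with a polar head and long apolar tail that normally give broad peaks in a final methanol hold can elute many minutes earlier in MeOD, as sharper and sometimes taller peaks.

I'd check in this order.

1. Search the normal data first. Take the peak's accurate mass and extract it, along with masses lower by successive steps of 1.0063 (up to about six), at 5 to 10 ppm across the whole run, including the hold. A match that's absent from the extraction blank suggests a real extractable whose retention or response has changed. Large shifts aren't established for every column, so confirm a much later match by its fragments and by whether any homologues move with it.
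2. Inject the MeOD alone, then a blank dried and redissolved with the same vials, caps and tips. A peak in both implicates the solvent or system, while a peak only in the second implicates the preparation. Replace the offending item and repeat.
3. If the MeOD is also your eluent, run a gradient without injecting, then repeat with a longer equilibration. Eluent impurities collect on the column and can elute as sharp peaks, so growth with equilibration time points to the mobile phase. Try another lot.
4. If the blanks are clean, dry some of the deuterated aliquot, redissolve it normally and run it in ordinary solvents beside the original. Finding it only in the second aliquot points to a difference in preparation, such as recovery or stray contamination, which a fresh extraction should settle.

When you work on the formula, allow for deuterium and look at the isotope pattern. Strong M+1 and M+2 signals from silicon would favour a siloxane or silanol, although septa shed those too.

Report it, as an unknown if necessary, if it recurs in an independent extract, clearly exceeds matched blanks and meets your reporting threshold. If the blanks account for it, record it as an artefact.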